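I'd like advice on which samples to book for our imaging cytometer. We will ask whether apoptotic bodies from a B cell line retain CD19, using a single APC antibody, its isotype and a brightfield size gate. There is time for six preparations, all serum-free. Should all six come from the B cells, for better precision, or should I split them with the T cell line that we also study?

Spectral spillover is the familiar anxiety with dim objects, but you have only one fluorochrome.

What matters more is that, with one source of material, your baseline rests wholly on a substitute reagent. Two reagents can be matched on paper and still adsorb differently, so a gap between them can open with no target present.

If anti-CD19 adsorbs to apoptotic bodies more than the isotype does, you would conclude that CD19 is retained even if it has been lost. Six preparations would just measure that gap more precisely. CD19 antibodies can give this false signal on microparticles from unrelated cells. I can only suspect it for apoptotic bodies, so it needs checking.

Split the booking, because the T cell material can reveal how much your actual antibody binds without its antigen. Verify that the line lacks CD19, then make three preparations from each line with identical induction, collection and washing. Stain equal amounts from one dilution of filtered, titrated anti-CD19, and apply the same size gate. Take B cell minus T cell fluorescence as your estimate of specific signal, and require it to exceed the scatter among the T cell preparations consistently. If both rise similarly above isotype, report that no specific staining was detected.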